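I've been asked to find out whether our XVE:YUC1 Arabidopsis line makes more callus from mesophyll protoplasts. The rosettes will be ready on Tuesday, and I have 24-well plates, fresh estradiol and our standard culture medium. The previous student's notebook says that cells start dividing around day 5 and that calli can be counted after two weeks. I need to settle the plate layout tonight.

Most people would split the line between estradiol and DMSO. But if leaky YUC1 already boosts callus, that baseline hides the gain. I'll therefore plate wild type at the same density. Each genotype gets one untreated well, plus 0, 0.1, 1 and 5 µM estradiol in 0.1% DMSO on either day 0 or day 4, making 18 wells. Day 4 falls just before division and may work better. Across three isolations, my main tests will be line versus wild type in every matching condition, especially zero estradiol, with correction for multiple testing.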